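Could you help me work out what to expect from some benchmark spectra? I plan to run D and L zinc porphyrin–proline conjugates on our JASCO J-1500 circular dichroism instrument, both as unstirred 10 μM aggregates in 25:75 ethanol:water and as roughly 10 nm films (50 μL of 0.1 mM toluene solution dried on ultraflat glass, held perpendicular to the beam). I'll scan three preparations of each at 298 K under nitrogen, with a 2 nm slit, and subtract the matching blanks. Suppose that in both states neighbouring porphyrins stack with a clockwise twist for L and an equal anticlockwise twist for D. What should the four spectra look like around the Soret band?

Stacked porphyrins couple their strong Soret transitions, splitting the CD signal into two lobes of opposite sign. A clockwise twist between neighbouring transition dipoles gives a positive couplet, with the positive lobe at longer wavelength, and an equal anticlockwise twist inverts it.

Dried films can add signals from linear dichroism and birefringence, but these require alignment within the film plane. They should be minor in an unsheared film only 10 nm thick viewed at normal incidence, as you can confirm by rotating and flipping it. The unstirred aggregates are randomly oriented. Packing, orientation and the amount of material in the beam differ between the two states, so their amplitudes and exact peak positions need not match.

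You should therefore see two mirror-image pairs. Both the L aggregates and the L film will be positive on the red side of the Soret band and negative on the blue side, crossing zero near the absorption maximum. Both D samples will be negative on the red side and positive on the blue, each about as intense as its L counterpart.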